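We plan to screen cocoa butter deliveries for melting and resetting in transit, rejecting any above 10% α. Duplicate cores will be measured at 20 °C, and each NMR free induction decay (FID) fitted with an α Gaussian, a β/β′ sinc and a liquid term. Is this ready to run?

Each phase gets one prescribed curve, and contributions that a model omits get credited to something else. Scoring a rat's satiety as waiting time per gram eaten does this, crediting a small meal with the effect of earlier food.

Your Gaussian will probably inherit whatever β/β′ signal the sinc misses, so sound deliveries could be rejected.

It isn't ready, because this fit can report around 15–30% α in butter containing none. Acquire 100 µs of FID followed by CPMG echoes, and fit non-negative distributions. Allow α only 11–13 µs, add 17–45 µs exponentials to a range of β/β′ sincs, and separate semisolid (50 µs–2 ms) from liquid. That matches diffraction much better, but several percent of false α can remain, and reset butter soon turns from α to β′, which this method cannot tell from β, so use diffraction to check for resetting even when α is low.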